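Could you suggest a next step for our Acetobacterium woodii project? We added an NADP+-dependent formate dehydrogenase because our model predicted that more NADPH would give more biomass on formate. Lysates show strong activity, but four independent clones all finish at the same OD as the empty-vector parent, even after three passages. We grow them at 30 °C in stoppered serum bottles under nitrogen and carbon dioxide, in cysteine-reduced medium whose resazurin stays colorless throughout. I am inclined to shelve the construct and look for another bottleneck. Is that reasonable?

Your bottles contain no oxygen, and that makes your reading reasonable. In aerated cells, formate can inhibit respiration, and extra NADPH may add enough reactive oxygen species to cancel its own benefit. Reports of that effect are mixed, so with an aerobic strain you would check by growing parent and construct with and without an antioxidant. Your cells have no oxygen for electrons to leak to, so go straight to ordinary troubleshooting.

1. Put limits on the null result. Calculate the engineered-to-parent biomass ratio from independent cultures, with a confidence interval on the log scale. If the interval excludes the predicted gain, the prediction has failed under these conditions.

2. Measure dry weight, residual formate and acetate. Compare dry weight per formate consumed, since equal OD need not mean equal yield. Include bottles without formate to account for growth on reserves or other medium components.

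3. Ask whether the enzyme carries flux in living cells. A lysate assay shows capacity with substrates supplied in excess. Compare NADPH/NADP+ ratios in rapidly quenched samples, and consider tracing deuterated formate into NADPH, allowing for hydrogen exchange with water. An unchanged ratio alone does not rule out flux.

4. Examine ATP supply. I would put the most effort here, because acetogens gain very little ATP from formate. Check the model's ATP yield and maintenance demand against your acetate and biomass measurements, then see whether the predicted advantage survives realistic values.

5. Examine assimilation. Follow carbon-13 formate into amino acids over time in both strains, and confirm that nitrogen, trace metals or drifting pH are not setting the final density.

If the enzyme carries little flux, work on its expression or substrate affinity. If it carries flux and yield is unchanged, freeze the clones and turn to whichever energy or assimilation limit you find.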